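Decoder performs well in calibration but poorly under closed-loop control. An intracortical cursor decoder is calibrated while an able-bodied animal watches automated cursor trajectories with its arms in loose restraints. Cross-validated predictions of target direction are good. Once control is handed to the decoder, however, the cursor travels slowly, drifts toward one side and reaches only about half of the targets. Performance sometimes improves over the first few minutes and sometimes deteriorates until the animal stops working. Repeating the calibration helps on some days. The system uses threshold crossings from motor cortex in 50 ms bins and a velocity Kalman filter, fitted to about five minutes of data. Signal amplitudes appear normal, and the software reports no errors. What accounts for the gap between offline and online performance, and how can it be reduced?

Most likely, tuning and baseline rates change between watching and controlling. Baseline shifts produce drift, while weak observation tuning produces slow movement.

- Recalibrate in closed loop first. Refit every two to three minutes, assuming intended velocity points at the target (ReFIT), and fade computer assistance to zero while keeping success near 80% to sustain motivation.
- If drift persists, average decoded velocity across balanced targets. Subtract any offset, update baselines and drop unstable channels.
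- If days differ, check video for inattention or pushing against the restraints, and exclude those calibration trials.
- If the cursor remains slow, check latency, then raise gain after removing bias.

Judge progress by unassisted success, since offline direction accuracy hides speed and bias errors. Failing that, initialize from real reaches.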